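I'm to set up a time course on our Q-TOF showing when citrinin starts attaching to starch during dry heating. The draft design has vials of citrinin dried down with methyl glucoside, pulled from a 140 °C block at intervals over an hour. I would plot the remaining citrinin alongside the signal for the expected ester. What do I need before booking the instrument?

I need real starch in those vials. Methyl glucoside would increase citrinin loss yet leave at most traces of identifiable conjugates, so my decay curve wouldn't measure binding. I'll digest each time point with heat-stable α-amylase at 95 °C for 30 minutes. Since that step might create conjugates too, each gets a partner of heated starch, given equal citrinin just before digestion. The main products have lost both water and CO₂, so I'll extract positive ions at m/z 369.154 and 531.207, then look for when they rise clearly above the partner's.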